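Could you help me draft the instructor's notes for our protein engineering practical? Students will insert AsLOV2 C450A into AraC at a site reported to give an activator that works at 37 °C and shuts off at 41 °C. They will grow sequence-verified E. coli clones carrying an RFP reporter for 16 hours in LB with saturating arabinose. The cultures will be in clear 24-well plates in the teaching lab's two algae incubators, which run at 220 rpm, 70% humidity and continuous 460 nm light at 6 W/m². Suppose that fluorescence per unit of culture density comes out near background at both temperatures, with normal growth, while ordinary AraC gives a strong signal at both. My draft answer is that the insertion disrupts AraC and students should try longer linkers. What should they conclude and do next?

My first reading is the same as yours, since domain insertions often break their host. But this site reportedly works and the clones are sequence-verified, so I want to check the conditions before blaming the design.

Could both incubators be too warm? Possibly, though the cooler one would need a substantial error to abolish the signal. Normal growth argues against toxicity. The strong signal from ordinary AraC rules out missing arabinose, a faulty reporter, too little oxygen for RFP maturation and serious RFP bleaching.

That control has no flavin, however, whereas the fusion carries FMN, which absorbs strongly at 460 nm. In clear plates, it is illuminated for all 16 hours. The light could therefore inactivate the fusion while leaving ordinary AraC untouched.

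Doesn't C450A make the domain blind? It removes the cysteine that forms the normal photoadduct, but the flavin still absorbs. LOV domains lacking that cysteine can be photoreduced to a neutral semiquinone, which is protonated at N5 like the adduct and can trigger similar signalling. The excited flavin can also generate reactive oxygen that damages the protein around it. Either route could switch the fusion off at both temperatures without slowing growth. I can't be sure that 6 W/m² is enough, but I can't dismiss such prolonged exposure, and changing linkers would not test it.

For the notes, I would write: "The fusion is inactive under these conditions, but this does not show that the insertion disrupts AraC. Blue light may be holding it off or damaging it, which the ordinary AraC control cannot reveal. Repeat with the same clones and control at 37 °C and 41 °C, using illuminated and foil-shaded plates side by side with equal ventilation. Try new linkers only if the fusion remains inactive in darkness at 37 °C."

I expect the shaded fusion to be on at 37 °C and off at 41 °C. I consider that more likely than not, although I am less sure which photochemical route would be responsible.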